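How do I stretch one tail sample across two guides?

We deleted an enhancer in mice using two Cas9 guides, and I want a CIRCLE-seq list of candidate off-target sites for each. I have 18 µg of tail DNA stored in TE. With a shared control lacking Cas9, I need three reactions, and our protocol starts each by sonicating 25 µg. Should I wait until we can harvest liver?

Best answer: You may already have enough if you fragment with enzymes. The 25 µg requirement assumes that about 1% of the DNA ends up as circles, but that fraction can change greatly with the fragmentation method. Enzymatic fragmentation can bring it to several percent, possibly because the ends ligate better. That explanation is untested and the yield evidence is limited, so begin with a pilot.

1. Move your DNA out of TE into EDTA-free buffer, since EDTA inhibits the fragmentation enzymes.
2. Run a short digestion time course on spare DNA extracted the same way, using KAPA HyperPlus or a similar kit. Choose the time that gives an average of 300 bp, then digest 3.5–4 µg of your sample.
3. End-repair, A-tail and ligate the uracil-containing stem-loop adapter. Clear incompletely ligated fragments with lambda exonuclease and exonuclease I.
4. Treat with USER enzyme and polynucleotide kinase, circularize at 5 ng/µL, and digest leftover linear DNA with Plasmid-Safe DNase.
5. Divide circle mass by input mass to get your recovery. Your three reactions require 750 ng divided by that fraction. If you recover 5%, for example, you need 15 µg in total. Wait for more tissue only if the answer exceeds your supply.
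6. Prepare the remaining circles. For each guide, cleave 250 ng in 100 µL with 90 nM Cas9 and 90 nM guide, running the control alongside. Then make and sequence the libraries.

Each intended target should rank at or near the top of its list, and the site consensus should match the guide and PAM. Look closely at odd reads, because enzymatic fragmentation occasionally joins nearby sequences from opposite strands. Confirm candidates by amplicon sequencing of edited and wild-type mice, allowing for background of around 0.1%. Whether the switch changes detection sensitivity is unknown.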